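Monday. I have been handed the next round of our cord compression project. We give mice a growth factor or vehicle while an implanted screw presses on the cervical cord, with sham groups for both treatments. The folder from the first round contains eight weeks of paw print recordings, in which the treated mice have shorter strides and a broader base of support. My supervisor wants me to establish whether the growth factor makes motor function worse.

I can't call this weakness yet. If the factor protects motor pathways but makes paws tender, guarding could put my strongest mice last. I'll book von Frey and tail flick testing with each recording, starting at baseline. My motor verdict will come from final swim speeds, since water takes weight off the feet, and rotarod times, each compared with the corresponding shams. Nobody trains on the rod before the endpoint, in case exercise becomes therapy. The guarding idea is only lightly tested, so I'll also rerecord walking after non-sedating pain relief.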